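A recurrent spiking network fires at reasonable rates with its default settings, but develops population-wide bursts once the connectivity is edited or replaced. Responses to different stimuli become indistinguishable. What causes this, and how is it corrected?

Most likely the edit has upset the balance of excitation and inhibition. The defaults were tuned for particular numbers and strengths of inputs, and once recurrent excitation outruns inhibition, any stimulus ignites the same network-wide burst, erasing the differences between responses.

Compare each cell's input count and summed excitatory and inhibitory weights before and after the edit. If these have shifted, rescale each cell's incoming weights to restore its original totals. Check individual cells, because a few poorly inhibited ones can start bursts while the averages look normal.

If the totals are badly wrong, suspect a loading error, such as a transposed matrix, wrong units, lost inhibitory signs or new connections added on top of old ones. Passing the original connectivity through the same code is the quickest test, since it should reproduce the original behaviour.

If the totals match, check timing and structure. Rebuilding synapses can reset delays, and uniform delays or slow inhibition promote synchrony, so restore the original values. Hubs and tight excitatory clusters can also ignite bursts, in which case weaken their connections.

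Failing that, reduce recurrent excitation in 10% steps, or let homeostatic inhibitory plasticity settle the rates and then freeze it. Judge recovery from rasters and population activity in 5 ms bins, since mean rates hide bursts, and refit any decoder before comparing stimuli.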